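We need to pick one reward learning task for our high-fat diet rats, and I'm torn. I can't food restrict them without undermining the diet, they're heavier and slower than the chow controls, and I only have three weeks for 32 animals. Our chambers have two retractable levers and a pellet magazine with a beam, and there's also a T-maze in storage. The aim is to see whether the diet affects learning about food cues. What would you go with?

I'd use Pavlovian magazine approach with a rewarded and an unrewarded sound. It tests food cue learning directly, takes little effort, and gives each rat its own control for activity.

1. Spend the first two or three days offering the pellets in the home cage and giving magazine training. Use 45 mg sucrose pellets, which unrestricted rats usually take, and check that both groups eat them.

2. Train for 12 to 14 daily sessions with a tone and white noise, counterbalanced within diet. Give 15 trials of each, lasting 10 seconds, with variable intervals averaging 90 seconds and one pellet at the end of the rewarded cue. That takes about 50 minutes, so four chambers would mean a full day of eight squads.

3. Run at consistent times, preferably in the dark phase, with both diets in each squad. If motivation is poor, try a more palatable pellet for everyone.

4. Report magazine time, entries and latency for the rewarded versus unrewarded cue, since some rats wait, some check repeatedly and some just arrive sooner. Correct time and entries for pre-cue baseline, and add discrimination ratios from the raw scores. Compare latency between cues within each rat, as absolute latency penalizes heavier rats. As a supplementary summary, z-score the three measures across all of each rat's trials, with latency reversed, and take that rat's first principal component, signed toward approach.

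5. Use the remaining days for an unrewarded probe and a free pellet consumption test.

The main difficulty is that high-fat rats may value the pellets less, which can look like poorer learning. Count leftovers daily. Lower raw responding with intact discrimination suggests motivation, whereas slower discrimination despite similar consumption makes a better case for learning. A diet effect in one measure that disappears in the summary may just reflect response style.

Lever autoshaping is the better choice if you really care about attraction to the cue itself. Use 8 second presentations of a rewarded and an unrewarded lever, accepting more sensitivity to movement and more variation between rats. If your interest is flexible use of food cues, replace the final probe with devaluation by prefeeding. I'd leave the T-maze in storage, since hand running 32 rats is slow and exposes the speed difference.

Before starting, check that your largest rat can comfortably reach the pellets and break the beam.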